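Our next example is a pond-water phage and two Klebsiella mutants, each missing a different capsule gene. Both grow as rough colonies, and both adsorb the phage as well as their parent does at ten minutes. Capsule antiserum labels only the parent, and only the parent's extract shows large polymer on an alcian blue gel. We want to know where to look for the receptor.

Now, when would binding to a rough mutant mislead you? It can do so when appearance is your only evidence, because such cells sometimes keep large polysaccharide that may still catch phage. Laboratories disagree about how generally that happens, so check your own strains. But look at what we have here. The gel and the antiserum both show capsule missing from two different mutants, and binding is undiminished. We can take the ordinary reading that attachment is capsule-independent, and go on to test LPS and outer membrane proteins with double mutants.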